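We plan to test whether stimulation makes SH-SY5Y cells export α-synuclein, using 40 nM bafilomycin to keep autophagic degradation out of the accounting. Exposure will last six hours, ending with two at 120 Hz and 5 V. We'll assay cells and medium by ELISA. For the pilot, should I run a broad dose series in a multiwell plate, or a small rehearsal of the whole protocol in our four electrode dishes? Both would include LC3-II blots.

Your accounting sets one term to zero because an inhibitor is present. That is safe only if inhibition persists under the condition being studied. Otherwise, whatever leaves by the supposedly closed route gets credited to another, and no amount of precision under resting conditions will expose the mistake.

Here the zeroed term is autophagic degradation. A plate series could give a beautiful dose response, yet stimulation like yours can cut bafilomycin-elevated LC3-II by something like four-fifths. Why it does so is unresolved. If degradation is continuing, treating the cells' lost α-synuclein as exported would overstate export, and you might blame the shortfall in the medium on poor recovery.

Choose the rehearsal, because it tests the drug during stimulation. Give two dishes vehicle and two bafilomycin, and stimulate one of each pair while the other gets sham treatment. Use the cells intended for the real experiment, leave the drug in, and collect cells and medium as soon as stimulation stops. Repeat on separate days to learn the variation.

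Bafilomycin should raise loading-normalised LC3-II in the sham pair. If the rise is comparable in the stimulated pair, carry on. If it is far smaller, check viability and keep degradation in your accounting, because protein missing from those cells cannot be assumed to have left independently of autophagy.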